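Repeating an analysis cannot measure the uncertainty contributed by its fixed choices. Take a test of whether third molars are as large as a growth rule predicts. Crown length can say larger while crown area says smaller, because width follows its own trend along the jaw. Careful replicates of either measure leave the contradiction hidden.

Or take plankton feeding modes inferred from seawater RNA. A seasonal switch can appear with one reference database and vanish with another, probably because transcripts lacking a close reference go uncounted. Resampling the reads keeps the database, and so keeps the bias.

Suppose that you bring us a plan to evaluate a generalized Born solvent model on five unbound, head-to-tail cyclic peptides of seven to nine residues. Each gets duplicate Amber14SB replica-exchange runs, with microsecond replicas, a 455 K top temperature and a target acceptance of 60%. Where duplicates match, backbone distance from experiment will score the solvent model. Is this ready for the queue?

Your sampling protocol is the unexamined choice, like the tooth measure or the database, and matching duplicates cannot vouch for it. Specifically, these rings can need two neighbouring ψ angles to flip together. Both runs may stay trapped at 455 K, even with excellent acceptance, and your score would charge that error to the solvent. How often this happens is not well known.

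We would ask for additions before queuing. For each mismatched cluster, plot the φ, ψ and ω angles that differ from experiment against time. Reserve a hotter run with the same model, and look for depletion of that cluster at 300 K. Also budget separate tests with simulated tempering and with Amber96 ψ parameters in Amber14SB. Count a mismatch against the force field and solvent combination only when it persists through reversible crossings.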